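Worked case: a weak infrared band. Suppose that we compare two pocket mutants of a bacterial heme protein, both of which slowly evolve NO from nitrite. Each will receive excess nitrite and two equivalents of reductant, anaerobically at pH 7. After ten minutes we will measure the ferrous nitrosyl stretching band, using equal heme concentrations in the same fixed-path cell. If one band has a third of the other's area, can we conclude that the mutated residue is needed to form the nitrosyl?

Unequal amounts of sample in the beam can be dismissed, because concentration and path length are matched. Notice, though, that a standing level is being read as a capacity, for a species that is both made and lost. Such a level reflects the balance of the two rates. If production draws on a limited resource, the balance tips toward loss as that resource disappears.

In these samples production consumes reductant, and loss is the departure of NO. A mutant that forms the nitrosyl readily but releases it faster could give the weaker band. So could one that is still filling at ten minutes. In cytochrome c nitrite reductase variants, accumulation can take over an hour, probably because slow loss of the proximal ligand pulls an unfavourable reduction forward. Neither effect is established for our protein, but either could make a dispensable residue look essential.

The test is to oppose dissociation with a large excess of NO, supplied after reduction, and to allow enough time. Rehearse with each mutant at about 10 µM in a capped cuvette. Reduce for 30 minutes, add about 30 equivalents of diethylamine NONOate, and follow the heme spectrum until it stops changing. Then use that timing for the infrared samples, recording spectra before and after donor. If the weak band reflects underfilled sites, it should grow at about the same frequency, which would show that the mutant can form the nitrosyl when NO is available.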